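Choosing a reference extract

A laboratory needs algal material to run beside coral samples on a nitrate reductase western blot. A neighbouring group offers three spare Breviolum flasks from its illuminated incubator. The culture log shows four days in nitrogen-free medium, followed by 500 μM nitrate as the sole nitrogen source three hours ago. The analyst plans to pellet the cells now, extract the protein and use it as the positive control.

The plan is sound. Nitrate-grown Symbiodiniaceae make unreliable positive controls when their supply has been steady and plentiful, because the enzyme can then lie below detection. According to the log, these cells met nitrate only three hours ago after starvation, and they have been in the light. They are already in the condition that favours a strong band and need no further treatment.

Harvest and extract them promptly, as intended. Load the extract beside the coral samples and purified plant nitrate reductase, then probe for the enzyme and cytochrome f. For each algal lane, subtract background and divide the signal near 110 kDa by the signal near 32 kDa.

Interpret the controls in the ordinary way. An empty purified-enzyme lane calls for checking the transfer and detection reagents. If that lane works and the Breviolum lane is empty, investigate extraction, antibody recognition and whether the strain responded on this schedule. A clear band, once its identity is confirmed by peptide competition or mass spectrometry, qualifies the extract as the reference.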